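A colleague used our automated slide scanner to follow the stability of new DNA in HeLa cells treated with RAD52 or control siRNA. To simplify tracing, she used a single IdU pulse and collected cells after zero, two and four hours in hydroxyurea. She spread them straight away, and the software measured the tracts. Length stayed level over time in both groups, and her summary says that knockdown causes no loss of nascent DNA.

**Review.** The scanner records where there is stain, and one labelled strand is enough to provide it. If resection takes only one strand of a reversed fork's arm, the time course can stay level however many tracts are traced. RAD52 impairment appears to favour this outcome, although the evidence is limited and needs checking in HeLa cells.

The remedy lies in sample preparation. At each time point, permeabilise two dishes and wash them into S1 nuclease buffer. Incubate one with 20 U/mL S1 and the other without enzyme for 30 minutes at 37°C, then wash, scrape, spread and scan. S1 removes the unpaired strand, making the loss measurable. Add a series with 50 µM mirin, and put a CldU pulse before the IdU so that scoring can be restricted to ongoing forks.

A decline relative to digested control cells, absent without S1 and prevented by mirin, would support degradation by MRE11. Since S1 also cleaves gaps, verify that native IdU staining after a 20-minute pulse rises and that mirin suppresses it. Exclude times at which neutral comets reveal breaks.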